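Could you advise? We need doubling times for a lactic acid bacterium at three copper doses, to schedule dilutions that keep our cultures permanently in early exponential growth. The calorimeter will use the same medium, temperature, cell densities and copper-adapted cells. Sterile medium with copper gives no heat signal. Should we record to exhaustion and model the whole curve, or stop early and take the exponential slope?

Chemical heat from the copper would be most people's concern, but your sterile medium rules that out.

The slope does compress several responses into one, which can conceal a change in any of them. In inner-ear cells, for instance, a persistently bright zone, probably trapped dye, masks falling calcium elsewhere. In batch toxicity tests, an ordinary initial rate can similarly hide a disturbed later phase, or offsetting changes in maximal rate and nutrient affinity.

That misleads only when your conclusion depends on those hidden parts. Your cultures never reach later phases, and the net early rate is exactly what determines their doubling time, however it arises.

Take the slope. Fit the natural logarithm of baseline-corrected heat flow against time over your working density range. Divide ln 2 by that slope for each copper dose, and schedule the dilutions from those times.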